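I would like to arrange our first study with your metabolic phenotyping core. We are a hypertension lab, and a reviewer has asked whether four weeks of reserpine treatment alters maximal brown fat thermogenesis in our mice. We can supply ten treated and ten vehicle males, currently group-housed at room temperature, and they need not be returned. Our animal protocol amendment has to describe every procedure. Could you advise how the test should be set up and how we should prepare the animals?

We'd suggest a CL-316,243 challenge in awake mice, measuring oxygen consumption. This β3 agonist stimulates brown fat directly, so it works despite depleted norepinephrine stores and avoids reserpine's exaggerated pressor response to injected norepinephrine. We'd omit the usual pentobarbital, which depresses circulation and breathing. Reserpine impairs sympathetic compensation and increases barbiturate sensitivity, so poor oxygen delivery could make normal brown fat look defective. Isoflurane is also unsuitable because it suppresses thermogenesis.

For the amendment, list transfer, weighing, a two-hour fast and, for temperature readings, interscapular transponder implantation before treatment starts. Each mouse acclimates alone in a 33°C chamber for 90 minutes, then receives subcutaneous saline to measure its handling response. Once the baseline settles, we give 1 mg/kg CL-316,243 subcutaneously and record for three hours, followed by euthanasia by overdose and thoracotomy. Include brown fat collection for weight, histology, UCP1, norepinephrine content and fresh cell respirometry. A whole-animal deficit with normal depot UCP1 and stimulated cell respiration would point outside brown fat. Request two or three extra treated mice for a pilot.

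Keep the mice in their current groups at room temperature, with identical nesting material, and transfer them a week ahead. At this temperature, reduced sympathetic drive may cause a real loss of capacity. Continue dosing until the day before testing, and send us their weights and any history of hypothermia or diarrhea.

We would alternate groups, test blind and report the mean rise above baseline at roughly 40 to 180 minutes with body mass as a covariate, checking whether activity explains any difference. Please stagger treatment starts to allow about five tests daily.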